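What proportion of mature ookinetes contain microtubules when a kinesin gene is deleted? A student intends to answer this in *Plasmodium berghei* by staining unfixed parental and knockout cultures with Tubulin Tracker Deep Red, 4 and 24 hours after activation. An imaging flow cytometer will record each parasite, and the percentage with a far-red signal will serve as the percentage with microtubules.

Start from what makes a cell fluoresce. It must contain microtubules, and enough dye must reach them. Let m be the fraction with microtubules, and let a be the chance that such a cell admits enough dye to be detected. Assuming that background is never scored as signal, the labeled fraction is f = a × m.

The student's plan sets f equal to m, which requires a to be near 1. Direct staining does reveal the spot in 4-hour females and zygotes. By 24 hours, however, the ookinete membrane restricts access, making a small. Then f is small whatever m may be, and development appears to erase the microtubules.

The procedure follows from this relation.

1. Raise a by permeabilizing. Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Separate clumped ookinetes through a 26-gauge needle, give them 250 µg/mL L-α-lysophosphatidylcholine in this buffer for 2 minutes, and wash in the buffer alone.

2. Make the denominator independent of a. Stain in the same buffer with tracker at 1:2000 and Cy3-conjugated anti-P25 for 45 minutes at room temperature. Resuspend in Dulbecco's PBS without calcium or magnesium, filter through 40 µm mesh, and gate on P25. Classify shapes afterward, retaining round mutants.

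3. Check access locally, since labs get different results. On the first run, leave half of a parental culture untreated. Both halves start with the same m, so a gain in f indicates better access. If the untreated half labels, permeabilization can be dropped. If both are dark, verify the dye on 4-hour cells before trying another concentration or exposure.

4. Allow for a staying below 1. Treatment opens only some cells, so f still underestimates m. The knockout-to-parent ratio of f equals their ratio of m only if a is equal in both lines. That remains an assumption even when they are processed together, as they should be.

The student should therefore report f as the fraction labeled, compare patterns between stages, and claim microtubule loss only after confirming it by fixed-cell immunofluorescence or electron microscopy.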